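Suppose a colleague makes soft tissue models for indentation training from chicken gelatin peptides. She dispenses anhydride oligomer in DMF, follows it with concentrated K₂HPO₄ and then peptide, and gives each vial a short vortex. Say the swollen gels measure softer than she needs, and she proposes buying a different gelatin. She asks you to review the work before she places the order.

With phosphate as the base, gelatin peptide gels of identical composition can differ in stiffness according to how they were mixed. That makes her procedure worth testing before she blames the chicken peptides.

The first thing to try is mixing peptide with K₂HPO₄ for at least half a minute, until fully clear, before any oligomer goes in. She should compare swollen triplicates made that way, her way and with N-methylpiperidin-3-ol as base. If both phosphate versions lag, she should reconsider base dose and cure time. If all agree, either order serves. If premixing improves on her gels, she should switch to it.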